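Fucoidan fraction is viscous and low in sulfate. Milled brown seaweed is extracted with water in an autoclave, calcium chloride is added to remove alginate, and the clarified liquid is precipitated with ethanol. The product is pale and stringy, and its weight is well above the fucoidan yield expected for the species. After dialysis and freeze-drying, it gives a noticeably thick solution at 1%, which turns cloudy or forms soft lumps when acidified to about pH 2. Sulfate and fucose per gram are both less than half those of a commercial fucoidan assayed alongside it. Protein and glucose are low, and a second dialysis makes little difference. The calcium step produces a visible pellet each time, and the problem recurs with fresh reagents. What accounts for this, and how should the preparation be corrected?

The product almost certainly contains alginate that escaped the calcium step. Alginate precipitates as strings in ethanol, thickens solutions and comes out as alginic acid near pH 2, whereas fucoidan stays soluble. It adds weight without fucose or sulfate and is retained by dialysis.

A pellet shows only that some alginate was removed. Most likely there is too little calcium for the amount that autoclaving releases. Alternatively, fine gel is surviving clarification, or heating has produced short or mannuronate-rich chains that precipitate poorly with calcium.

To distinguish these, spin some calcium-treated liquid hard and split the supernatant. A further pellet from the spin indicates poor clarification. Add more calcium chloride to one half, where a precipitate indicates underdosing, and acidify the other to pH 2. Precipitation with acid alone points to calcium-resistant alginate.

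Correct the preparation as follows:

1. Cool the extract and dilute it if viscous, so that the calcium mixes in before lumps form.
2. Stir in calcium chloride to a final 2% w/v and leave overnight at 4 °C.
3. Centrifuge at about 10,000 g for 20 minutes and filter. Repeat the calcium treatment until a sample stays clear.
4. If acid still clouds a sample, bring the cold batch to pH 2 with HCl, centrifuge and neutralise promptly, since warm acid strips sulfate and cleaves fucoidan.
5. Precipitate with three volumes of ethanol, redissolve, dialyse and freeze-dry.

Existing material can be dissolved at 0.5% and treated from step 2. For future batches, extracting directly in 2% calcium chloride at 70 to 85 °C keeps most alginate in the residue. If contamination persists, use alginate lyase followed by dialysis, or anion exchange, where alginate elutes at lower salt than most fucoidan.

Expect weight, viscosity and uronic acid content to fall while fucose and sulfate per gram rise. Some uronic acid is native to fucoidan, and species differ, so an exact match to the commercial sample is unnecessary.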